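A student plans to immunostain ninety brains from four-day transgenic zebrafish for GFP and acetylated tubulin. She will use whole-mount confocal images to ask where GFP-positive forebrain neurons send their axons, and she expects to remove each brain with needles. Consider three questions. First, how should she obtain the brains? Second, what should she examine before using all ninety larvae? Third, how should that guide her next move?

1. She should try bulk release, which could replace ninety dissections. Larvae fixed overnight at 4°C in 2% trichloroacetic acid in PBS-Triton, washed, digested for 10–20 minutes in 1 mg/mL collagenase and washed again can yield whole brains when gently swirled.

2. Because yield is uncertain, she should count intact brains from about ten spares and compare their staining with that of hand-dissected siblings.

3. She should keep dissecting if nothing else preserves the projections. With satisfactory recovery, anatomy and labeling, she should treat all ninety together.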